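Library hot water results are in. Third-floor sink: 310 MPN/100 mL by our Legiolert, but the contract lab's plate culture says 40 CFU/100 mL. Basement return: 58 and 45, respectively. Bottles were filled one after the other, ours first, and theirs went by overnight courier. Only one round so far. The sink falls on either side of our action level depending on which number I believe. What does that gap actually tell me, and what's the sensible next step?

The gap most likely means the two bottles held different water. Yours caught the first water from the faucet, where Legionella often concentrates, and theirs got a partly flushed sample. The agreement at the well-mixed return fits that, since 58 and 45 are indistinguishable at this precision.

Plate culture can also read lower because filtration and acid or heat treatment lose cells, and overnight shipping may contribute. An eightfold gap is more than I'd put down to counting error, but one pair can't establish a method bias.

Treat the sink as above your action level and follow your water management plan now. Both methods also found Legionella in the return, so check the loop temperatures and disinfectant residual as well as the fixture.

Just before cleaning or flushing, collect one first-draw liter with thiosulfate, mix it well and split it between the labs, ideally in duplicate. Do the same after a two-minute flush and at the return. Ask the contract lab for its volume processed, pretreatment and raw colony count, since 40 may represent very few colonies. Keep your trays until their results arrive.

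If the splits agree and flushing lowers the count, sampling order explains it, so clean the aerator and check for a mixing valve or dead leg. If yours still reads higher, have about ten randomly chosen positive wells tested by L. pneumophila PCR, since other bacteria can inflate Legiolert counts at a single tap. If they confirm, hold a portion overnight next time to separate shipping from method. Meanwhile, keep acting on the higher result.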